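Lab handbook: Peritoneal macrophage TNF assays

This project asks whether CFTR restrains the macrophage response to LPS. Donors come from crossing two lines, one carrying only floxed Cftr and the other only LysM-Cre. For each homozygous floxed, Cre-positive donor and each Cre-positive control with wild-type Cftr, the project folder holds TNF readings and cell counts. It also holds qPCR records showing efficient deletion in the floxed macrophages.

1. Read the breeding record first, because gut-corrected lines express their human CFTR transgene in macrophages, potentially hiding a phenotype. Neither parent line here carries it, so proceed without a human CFTR assay.

2. Normalize TNF to cell number and average the wells for each donor, because the mouse is the independent unit.

3. Compare floxed donors with the Cre-positive controls, since this accounts for effects of the Cre allele.

4. Report the difference as the effect of myeloid Cftr deletion. Include its confidence interval and the deletion efficiency so readers can judge its precision.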